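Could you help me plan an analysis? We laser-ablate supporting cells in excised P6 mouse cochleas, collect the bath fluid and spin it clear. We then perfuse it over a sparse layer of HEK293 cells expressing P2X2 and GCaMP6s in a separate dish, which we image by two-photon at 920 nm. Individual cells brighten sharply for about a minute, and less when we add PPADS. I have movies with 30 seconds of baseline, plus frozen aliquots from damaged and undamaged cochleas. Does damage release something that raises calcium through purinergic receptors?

Compare fluid from damaged and undamaged cochleas on the same reporter cells, reading their brightening as calcium in the usual way. Dissection and fluid flow can both release ATP, so this comparison is what ties the response to your lesion.

You would need more caution if the cochlea were under the objective. Damaged cochlear epithelium can brighten without any indicator, probably because supporting cells shrink and change the tissue's optics. That signal also lasts about a minute and is reduced by PPADS, so it calls for identically ablated indicator-negative tissue. Your reporter cells sit in a separate dish with no epithelium in the light path, so you can go ahead without those ablations.

1. Apply plain buffer, undamaged fluid and damaged fluid at the same flow rate. Vary their order and allow recovery between applications.

2. Outline individual cells and subtract the background from a cell-free area.

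3. Average the 30 seconds before each application to get F₀, then calculate ΔF/F₀ = (F − F₀)/F₀.

4. Count a response when the trace exceeds baseline by three standard deviations and then declines. Record peak amplitude and the fraction of cells responding.

5. On fresh dishes, apply damaged fluid before and during PPADS. Give other dishes two drug-free applications at the same interval, because desensitisation can reduce a second response.

6. Finish the drug-free runs with a known ATP dose to confirm that the cells can still respond.

7. Average the results for each donor animal and use animals as your replicates.

If damaged fluid gives the larger response, and PPADS reduces it more than repetition does, report that damage releases a factor that evokes a PPADS-sensitive calcium rise. This supports a purinergic mechanism. Treating an aliquot with apyrase will test whether the factor is a nucleotide such as ATP.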